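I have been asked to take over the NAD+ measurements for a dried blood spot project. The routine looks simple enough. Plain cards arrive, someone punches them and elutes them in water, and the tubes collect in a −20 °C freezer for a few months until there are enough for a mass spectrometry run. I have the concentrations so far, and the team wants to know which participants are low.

My instinct is that storage only destroys NAD+, so anyone reading high must be fine. That holds for the card, but in frozen water the amount can double or more, probably through surviving enzymes. I cannot clear anybody on these numbers, and no single factor will repair them. I need new blood, or spare spots with validated storage. From now on I will bring eluates to 67% acetonitrile before freezing, or collect on guanidinium-coated cards. Little is known about deficient donors, so I will include some when checking aliquots before and after storage.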